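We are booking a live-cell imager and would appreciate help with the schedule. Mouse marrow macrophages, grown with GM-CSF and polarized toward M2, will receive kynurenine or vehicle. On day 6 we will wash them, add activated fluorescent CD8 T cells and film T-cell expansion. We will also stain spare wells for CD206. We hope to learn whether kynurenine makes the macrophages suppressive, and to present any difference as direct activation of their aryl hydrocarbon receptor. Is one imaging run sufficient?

Book two runs. However often the imager takes a frame, washing on day 6 ends the treatment before kynurenine has done much. In these macrophages it raises CD206 and suppression by days 9–10, whereas its downstream product quinolinate does both, more strongly, by days 6–7. The cells must process kynurenine through kynurenine 3-monooxygenase (KMO) and kynureninase. The active molecule may be quinolinate or an intermediate such as 3-hydroxyanthranilate.

1. Prepare matched plates from the same marrow, one for day 6 and one for day 10. Count these as days before T-cell addition, so that filming time does not stand in for conditioning time. The later plate is the essential one.

2. On each plate, include vehicle, 20 µM kynurenine and 20 µM quinolinate. Quinolinate shows whether your imaging assay can detect suppression even when kynurenine looks inactive.

3. Duplicate all three treatments with the KMO inhibitor UPF648. Expect it to blunt the kynurenine response. If you have kynureninase-knockout mice, their macrophages give a cleaner test, because the response disappears.

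4. Before washing, save the medium and confirm that the block has lowered quinolinate in the kynurenine wells. Without that measurement, a surviving response could just mean that inhibition failed.

5. Measure CD206, viability and macrophage number in the spare wells, so that cell loss is not mistaken for lost activity.

6. Wash the imaging wells, add five T cells per macrophage, and film both runs for the same duration. Express T-cell expansion relative to the vehicle wells with the same harvest day and inhibitor status.

7. Compare the day 10 treatments. Loss of kynurenine's activity with quinolinate's preserved shows dependence on conversion. Only a response that withstands a verified block is a candidate for direct receptor action.

Reserve the second slot now, and take direct receptor activation out of the working figure title.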